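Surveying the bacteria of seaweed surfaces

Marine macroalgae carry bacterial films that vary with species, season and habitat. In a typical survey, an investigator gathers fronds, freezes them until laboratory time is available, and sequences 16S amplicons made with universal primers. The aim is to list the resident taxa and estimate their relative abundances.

Detach the bacteria by washing, because swabs injure host cells and can waste more reads on chloroplasts. Shake thawed tissue for two hours in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover, such as BFR Peroxyvir. Clear debris at 300 × g for 15 minutes, then pellet the suspended bacteria at 10,000 × g for 10 minutes. Prefer bead-free extraction, as bead-beating soil kits can carry over more chloroplast DNA. For kelp, put inhibitor removal ahead of yield. Few species have been examined, so pilot your own.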